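What does a blocker actually subtract? I've been reading that catalase, used to measure peroxide's share of honey's antibacterial action, can also blunt methylglyoxal, another active component. The mechanism is unsettled, but peroxide gets too much credit.

Likewise, streptomycin stops chloroplast protein synthesis in leaves, yet also delays clearance of the pigment zeaxanthin, possibly through an enzyme's response to interrupted repair. Neither tool stays within its job description.

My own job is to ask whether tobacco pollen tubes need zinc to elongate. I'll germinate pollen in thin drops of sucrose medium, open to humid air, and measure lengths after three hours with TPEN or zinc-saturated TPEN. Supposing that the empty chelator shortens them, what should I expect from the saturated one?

I'm also equating one reagent's effect with one component's contribution, which silently adds in any other component affected. Copper could be my methylglyoxal. If elongation needs it, I'd exaggerate the zinc requirement.

I should expect restored growth for either metal. Aerated TPEN wins even strongly bound Cu(I) by trapping it as Cu(II), and filling it with zinc disables that too. I don't know how much copper pollen would lose, so I'll measure it. Beside vehicle and TPEN, I'll run PSP-2, a permeant Cu(I)-selective chelator, with and without equimolar Cu(I), at doses titrated for pollen viability. Short tubes with empty PSP-2 and normal ones with loaded PSP-2 would point to copper.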